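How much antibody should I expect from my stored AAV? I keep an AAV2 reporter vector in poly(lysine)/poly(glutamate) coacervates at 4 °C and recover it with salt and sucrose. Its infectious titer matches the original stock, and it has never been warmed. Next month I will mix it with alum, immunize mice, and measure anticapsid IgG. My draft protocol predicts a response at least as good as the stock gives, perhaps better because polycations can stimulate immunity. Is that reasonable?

Best answer: Predict less IgG than the stock gives. Your titer shows that the vector enters cells, which says little about its immunogenicity. Treat the polypeptides that accompany it as likely interference. They may cover dominant epitopes while sparing receptor-binding sites, or compete for alum. The salt and sucrose could also disturb adsorption.

Before optimizing storage, run an unheated pilot with these groups, matching alum throughout and capsid dose wherever vector is given:

1. Give stock in buffer.
2. Give stock in release solution.
3. Give stock in release solution with both polypeptides.
4. Give vector recovered from coacervates.
5. Give polypeptides without vector.

Successive comparisons among the first four estimate the effects of vehicle, polypeptides, and encapsulation. Titrate sera against native capsids, and divide the recovered group's geometric mean titer by that of stock in buffer. Call the response preserved only if the lower confidence bound clears a margin chosen beforehand.

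The evidence is narrow and the mechanisms are unproven, so let the pilot establish whether AAV shows a deficit and how large it is.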